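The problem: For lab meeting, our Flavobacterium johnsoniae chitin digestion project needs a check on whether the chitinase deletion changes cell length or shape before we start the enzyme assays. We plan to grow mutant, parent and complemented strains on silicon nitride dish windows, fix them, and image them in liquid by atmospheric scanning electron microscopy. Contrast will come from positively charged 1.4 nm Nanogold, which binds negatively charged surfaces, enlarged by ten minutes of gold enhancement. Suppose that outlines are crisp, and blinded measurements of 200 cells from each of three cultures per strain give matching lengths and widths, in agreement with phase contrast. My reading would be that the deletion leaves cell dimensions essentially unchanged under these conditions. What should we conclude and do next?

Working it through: The proposed reading depends on the gold outline following the true cell boundary equally well in all three strains. Cationic Nanogold reports accessible negative charge, and surface charge has not been measured. If losing a secreted chitinase altered the surface, the mutant might bind less gold and develop a thinner enhanced coat, allowing a slightly wider cell to appear normal.

For that to explain the result, the change in coating would have to cancel the change in size closely, in both length and width, across three cultures. Substantially poorer labelling should also give faint or broken edges, whereas these are crisp. More decisively, phase contrast does not depend on gold binding and gives the same answer. A width difference of a few tens of nanometres might escape both methods, but that is compatible with a claim of essentially unchanged dimensions.

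Selection at the window is another possibility, since only attached cells are imaged and misshapen mutants might wash away. However, nothing described suggests an attachment defect, and a chitinase has no expected role in building the peptidoglycan wall that sets bacterial shape. This account needs both an unexpected shape defect and its selective removal, with no observation supporting either. Fixation is similarly unpersuasive, because shrinkage would have to differ between strains by just enough to erase a real difference, and imaging in liquid avoids drying distortion.

Blinding addresses measurement bias, the separate cultures provide biological replication, and the complemented strain agrees with the other two. A mutant starved with chitin as its only carbon source could well change size, but the claim is already restricted to the conditions tested. Unchanged dimensions are also what the enzyme's function would predict, so the straightforward account is much stronger than any of these alternatives.

It can be concluded with good confidence that the deletion leaves cell length and width essentially unchanged under these conditions. The measurements can go to lab meeting with that wording, and the enzyme assays should begin as planned, with no further imaging or added controls.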